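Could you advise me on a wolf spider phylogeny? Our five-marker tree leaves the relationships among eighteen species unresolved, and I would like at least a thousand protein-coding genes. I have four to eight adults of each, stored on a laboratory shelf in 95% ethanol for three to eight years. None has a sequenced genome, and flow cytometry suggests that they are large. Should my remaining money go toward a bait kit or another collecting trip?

Most people would buy baits or recollect, assuming that shelf storage has ruined the RNA, but that assumption can underestimate usable genes a hundredfold. Baits confine you to their targets, and collecting costs seasons. Your existing spiders may deliver roughly 90% BUSCO recovery and several thousand shared single-copy orthologs.

1. Set vouchers aside and pick a few pilot animals, including an eight-year-old sample.
2. Blot and pulverize each whole spider over liquid nitrogen. Isolate RNA in 900 µl TRIzol plus 8 µl glycogen, scaling up for big adults.
3. Keep the extracts with the best Bioanalyzer size distributions.
4. Make amplified cDNA and Nextera XT libraries, select 500–700 bp, and read 250 bp from each end.
5. Assemble with Trinity, collapse at 90% identity with CD-HIT, discard contaminants, and predict coding regions.
6. Find arachnid orthologs with HaMStR below an E-value of 1e-20.

Your BUSCO total may include partial genes, so inspect the breakdown. Nobody can promise that every vial will work, so reserve travel money for species that fail repeatedly.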